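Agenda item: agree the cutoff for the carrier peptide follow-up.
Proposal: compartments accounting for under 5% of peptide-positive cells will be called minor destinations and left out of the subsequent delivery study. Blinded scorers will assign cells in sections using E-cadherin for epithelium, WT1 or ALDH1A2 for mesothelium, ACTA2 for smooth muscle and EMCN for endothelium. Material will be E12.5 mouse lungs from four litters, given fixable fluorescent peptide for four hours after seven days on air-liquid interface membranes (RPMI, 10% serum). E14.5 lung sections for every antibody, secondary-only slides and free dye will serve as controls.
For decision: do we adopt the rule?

Your markers earned their meanings in lungs taken straight from the embryo, where vessels carry blood and the mesothelium covers a free surface inside the chest. The E14.5 sections will show that the antibodies work in that setting. The lungs you will score, though, will have spent a week flattened on a membrane in serum, so we need to think about whether the same cells are still there and still carry the same labels.

E-cadherin worries me least, since the epithelium generally persists in these cultures and is recognisable by its shape. Endothelium can regress without perfusion, and serum can induce ACTA2 in fibroblasts, which would inflate the smooth muscle count. The mesothelium is the greatest concern. It may thin out, migrate or take on a mesenchymal character, losing WT1 and ALDH1A2 along the way. Having two markers offers limited protection because both could fade in the same transition. Yet the outer surface is where peptide from the medium arrives first. Those cells could take it up avidly and be scored as unassigned or as smooth muscle, leaving mesothelium below 5% even if it would be a major destination in an intact lung.

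Secondary-only slides deal with nonspecific secondary staining, and free dye addresses uptake driven by the label. Four litters and blinding take reasonable care of litter effects and scorer bias. None of these would reveal a compartment that had disappeared or changed identity, because every litter could show the same loss and every scorer would faithfully record it.

I would hold off adopting the rule until you have stained a few day-seven explants with the full panel beside freshly dissected E12.5 lungs and your E14.5 sections. If the surface layer and vessels remain well represented and marked, and ACTA2 stays around airways and vessels, adopt the cutoff. If any compartment is depleted or ambiguous, move the peptide exposure to the first day of culture, and keep that compartment in the delivery study until it has been scored there.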